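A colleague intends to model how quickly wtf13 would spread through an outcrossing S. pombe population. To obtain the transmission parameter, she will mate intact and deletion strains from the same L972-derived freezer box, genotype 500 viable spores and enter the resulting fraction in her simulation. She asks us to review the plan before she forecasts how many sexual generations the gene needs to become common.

The forecast depends on the parents' genotypes at a second locus, which the plan leaves unchecked. Some supposedly isogenic stocks carry wtf18-2, a spontaneous antidote-only allele that rescues the spores inheriting it from wtf13. Without it, transmission is nearly nine tenths. With it in the driver parent alone, transmission is about three quarters, and with it in both, about half. Her model could thus predict slow spread, or none from drive, for a powerful driver. Scoring more spores would only make the misleading estimate more precise.

She should first amplify wtf13 and its closest antidote-only paralogs, including wtf18, from both mating isolates with unique flanking primers. She should Sanger-sequence each whole gene and compare it with the reference and the driver, especially the last exon's repeats and C-terminus. The frequency with which such alleles arise is unsettled, so she cannot dismiss them as too rare to matter.

If both parents have reference alleles, she can cross them as planned. Otherwise, she should delete wtf18-2 from each carrier and take her unsuppressed transmission parameter from the rebuilt pair.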